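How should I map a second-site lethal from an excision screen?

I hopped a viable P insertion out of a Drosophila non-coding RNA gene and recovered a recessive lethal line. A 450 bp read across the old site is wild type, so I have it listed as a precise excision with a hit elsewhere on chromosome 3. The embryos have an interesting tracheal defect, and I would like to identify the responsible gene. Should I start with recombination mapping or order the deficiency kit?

Start with just one deficiency, spanning your original gene. Your read clears only 450 bp, and an excision line with no transposon remnant can carry a tiny indel 1 to 2 kb away. Such cases are sparsely documented, but checking could save you months of mapping.

Rebalance over a GFP balancer and extract DNA from nonfluorescent embryos. Amplify overlapping fragments covering at least 2 kb on either side of the site, extending them to include the promoter and entire transcript. Sequence every product, because a few missing bases won't visibly shift a band. Do the same for the parental insertion stock, your background strain and any sibling alleles, since the reference assembly cannot tell you which variants are new. Confirm mutant-specific changes with an independent PCR, including non-coding ones.

If your line complements the deficiency, go ahead and map elsewhere. If it fails, test independent alleles and mutations in neighboring genes, then confirm the gene by transgenic rescue. Should the lethal map here without any sequence change, extend the window to look for regulatory lesions.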